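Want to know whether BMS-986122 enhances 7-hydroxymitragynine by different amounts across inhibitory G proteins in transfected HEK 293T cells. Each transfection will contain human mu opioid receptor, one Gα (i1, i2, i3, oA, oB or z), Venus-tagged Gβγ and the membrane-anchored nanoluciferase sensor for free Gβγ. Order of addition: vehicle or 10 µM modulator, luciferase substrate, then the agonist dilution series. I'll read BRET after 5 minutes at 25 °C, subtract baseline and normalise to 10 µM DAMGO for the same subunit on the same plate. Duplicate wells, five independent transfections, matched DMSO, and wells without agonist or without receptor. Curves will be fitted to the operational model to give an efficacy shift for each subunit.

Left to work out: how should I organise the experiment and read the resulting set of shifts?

Let's start with what makes the signal: freed Venus-Gβγ meets the membrane sensor and raises BRET. Could that reporter invent subtype differences? Each Gα will have its own expression, baseline and window, but we use the same sensor throughout and compare modulator with vehicle within each subunit. Simple gain differences cancel. A direct optical effect would also appear in our wells without agonist or receptor, so this is an unlikely explanation.

Now suppose the modulator enhances every subunit equally. We could still see unequal increases in maximum response, because a well-coupled subunit has little headroom and shifts mainly leftwards. The operational model accounts for this, provided we constrain the system maximum. Where 7-hydroxymitragynine already approaches that ceiling, efficacy and affinity become hard to separate, and we would need less receptor to resolve them.

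We should also consider timing, since Gz turns over slowly. Five minutes should capture most of the response, and one kinetic trace can confirm that.

So we can run this as planned, pairing vehicle and modulator curves from each transfection on one plate, staggering additions to match read times, and normalising both to DAMGO without modulator. For each subunit and transfection, we calculate Δlog τ, modulator minus vehicle, then compare those shifts directly across subunits with transfection as a block. Similar shifts indicate general enhancement, while differences whose confidence intervals exclude zero support subtype-dependent enhancement at 10 µM in these cells. Significance for one subunit and not another does not establish a difference.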